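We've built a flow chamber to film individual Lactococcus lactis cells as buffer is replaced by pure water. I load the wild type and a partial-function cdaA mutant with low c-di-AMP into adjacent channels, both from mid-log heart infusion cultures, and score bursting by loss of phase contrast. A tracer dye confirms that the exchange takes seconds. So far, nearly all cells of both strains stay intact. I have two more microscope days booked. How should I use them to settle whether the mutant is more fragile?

Spend the first day on how the cells are grown before loading. Heart infusion can produce mutant cells that tolerate water, as can glucose-M17, so more movies of the same cultures could simply repeat a false negative. Growth conditions probably set the turgor with which cells meet the shock, whatever instrument is watching.

Make a liter of broth from 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4, with no NaCl. Seed each strain at 1:100 from its usual starter and grow it unshaken at 30°C to an OD600 around 0.5. Film these cells beside heart infusion cells, using identical buffer exposure and flow. Look for ghosts before the switch too, because losing the weakest cells during loading would shrink the difference.

On the second day, repeat with fresh cultures and add a rescue channel containing mutant grown in the new broth plus 0.2 M NaCl. I would expect fewer bursts there than in the unsalted mutant.

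The turgor explanation is untested and the evidence is a small amount of gel work, so let your own counts establish the effect's size.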